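Apparent size is one number, and different molecules can arrive at it by different routes.

A protein secreted by yeast may be shortened by proteases while attached sugars slow it on a gel. The second change conceals the first, so you see a high band and mistake a fragment for the whole protein.

Or sort plasma by size, and a fat-linked oligonucleotide drug emerges where albumin does. Albumin gets the credit, yet the peak can persist without it, possibly because scarcer proteins of similar size also bind the drug. Both times, position has been taken for identity.

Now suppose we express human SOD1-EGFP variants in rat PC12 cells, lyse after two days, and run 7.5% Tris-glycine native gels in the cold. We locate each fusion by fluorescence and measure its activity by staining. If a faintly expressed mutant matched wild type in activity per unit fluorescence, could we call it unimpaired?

We too would be naming a signal by where it lands, and so collecting whatever else lands there. Charge and shape can offset the tag's mass, as sugars offset lost length. The fusion is our albumin, and rat SOD1 the possible unnoticed contributor. Its activity could make a defective mutant look healthy.

In mouse NSC-34 lysates, these gels leave SOD1-EGFP too near host SOD1 to quantify accurately, whereas SOD1-tdTomato separates adequately. For rat, overlap is only a suspicion, so look for clearing at the fusion positions in untransfected lysate. If it appears, keep EGFP for imaging and denaturing blots, move to tdTomato, and repeat that check.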